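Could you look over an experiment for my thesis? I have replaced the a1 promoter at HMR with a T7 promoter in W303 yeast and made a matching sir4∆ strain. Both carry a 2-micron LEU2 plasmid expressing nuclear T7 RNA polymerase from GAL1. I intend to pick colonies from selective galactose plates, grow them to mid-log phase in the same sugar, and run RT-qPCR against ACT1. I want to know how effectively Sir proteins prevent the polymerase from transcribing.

Growing cells in galactose throughout is the natural way to avoid differences in induction kinetics, but it can badly understate protection. Silenced chromatin blocks T7 polymerase strongly at first and leaks with extended exposure. You could see only two- or threefold repression at a locus that initially gives a hundredfold or more. The essential change is to control when the cells first meet galactose.

1. Restreak from stocks onto plates without galactose.
2. Grow three independent overnight starters per strain at 30°C in synthetic medium lacking leucine, with 2% raffinose. Glucose here would delay induction.
3. Dilute to OD600 0.15 in that medium, grow to 0.7, and remove an uninduced sample.
4. Add prewarmed 20% galactose to a final 2%.
5. Harvest at 0.5, 1, 2, 4 and 8 hours, holding OD600 at 0.7–0.8 with warm galactose medium. Promptly snap-freeze separate RNA and protein pellets and store them at −80°C.
6. Reverse-transcribe total RNA with random primers, because polyadenylation of T7 transcripts appears incomplete.
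7. At each time, calculate (reporter/ACT1 in sir4∆) ÷ (reporter/ACT1 in SIR+).

Plan to feature the two-hour ratio, labeled with its time. Confirm in a pilot that sir4∆ is strongly expressed by then while SIR+ has barely moved. Expect the mutant to peak around four hours and the wild type to drift upward.

Three checks support that number. Immunoblot the polymerase in both strains at every time to rule out unequal induction. Run strains without polymerase, since derepressed HMR makes some RNA on its own. Finally, dilute sir4∆ RNA to find your detection limit, and give a lower bound on repression if SIR+ falls beneath it.

In your thesis, describe the result as inhibition of transcription. It cannot tell you whether the polymerase fails to bind or is stopped after binding.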